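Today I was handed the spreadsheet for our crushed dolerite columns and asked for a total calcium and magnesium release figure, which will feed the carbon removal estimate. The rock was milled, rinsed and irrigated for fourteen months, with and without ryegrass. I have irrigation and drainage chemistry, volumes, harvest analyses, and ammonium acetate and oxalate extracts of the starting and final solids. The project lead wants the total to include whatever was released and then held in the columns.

Most people would subtract the starting extracts from the final ones and add that to drainage and harvest. But my starting rock was freshly milled. Even after rinsing, it can yield more than weathered rock, probably because leaching removes reactive fines and damaged surfaces. The difference is new secondary material minus lost extractability, so a negative value would cancel dissolution that really happened. Final extracts alone would overcount, since they include primary material.

For each element, I will therefore calculate cumulative drainage export minus inputs plus plant uptake, and pass that on as minimum release.

Separately, I will tabulate initial and final acetate-extractable and oxalate-extractable pools, calling their difference a net change in extractability. For the relative effect of ryegrass, I can compare planted columns with unplanted replicates leached equally long.

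I have no correction factor to borrow. Unless element ratios and grain surfaces provide independent evidence, I must tell the lead that retention is unresolved and the release figure excludes it.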